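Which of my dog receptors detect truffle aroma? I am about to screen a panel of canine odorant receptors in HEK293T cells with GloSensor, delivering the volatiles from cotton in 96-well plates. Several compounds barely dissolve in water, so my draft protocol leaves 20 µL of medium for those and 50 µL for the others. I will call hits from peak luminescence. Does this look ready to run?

Your hit list could wrongly suggest that these receptors prefer water-soluble compounds, because you would have handicapped all the others. Although a shallow layer shortens the journey to the cells, it lowers the signal. Budget on keeping only about a third of the peak at 20 µL. Hydrophobic odorants suffer too, so poor solubility is no reason to remove medium.

Use 50 µL for every compound and control. Call hits after subtracting matching unstimulated traces, and look at raw baselines before trusting any fold change.

This guidance rests on very few receptors, so confirm it with one of yours that has a known ligand. Try volumes 10 µL apart, going past 50 µL if the cotton stays above the liquid. Give each volume its own blank, express the corrected peaks as percentages of the 50 µL peak, and do this on at least three separate occasions. In parallel wells, add forskolin straight into the medium at one final concentration. If its response also sinks in shallow wells, suspect the cells or reporter.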